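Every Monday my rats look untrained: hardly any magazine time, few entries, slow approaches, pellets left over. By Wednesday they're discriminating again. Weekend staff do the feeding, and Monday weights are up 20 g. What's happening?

Your rats are almost certainly being overfed at the weekend and aren't hungry on Monday. Leftover pellets and a 20 g gain, much of it gut contents, point to satiety, and recovery by Wednesday shows the learning is intact.

Most likely they're getting a generous scoop or a full hopper. Otherwise, they may be fed twice by different people, or so late on Sunday that they're still full. Ask the staff what they give and when, check for leftover chow first thing Monday, and get Saturday and Sunday weights if you can.

The simplest fix is a pre-weighed bag for each cage and day, with a feeding time, a sign-off sheet and a cage card saying not to top up. Use the weekday ration, plus a little to replace the pellets they'd normally earn. Check that the restriction is in the facility's own instructions, since staff may be required to fill empty hoppers. One controlled weekend should bring Monday weights to within about 5 g of Friday's and restore responding.

If that can't be arranged, feed them yourself or treat Monday as a warm-up, and keep critical tests to Wednesday through Friday. Don't compensate with an extra fast. For existing data, flag Mondays and Tuesdays and check that no group or test condition fell disproportionately on those days.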